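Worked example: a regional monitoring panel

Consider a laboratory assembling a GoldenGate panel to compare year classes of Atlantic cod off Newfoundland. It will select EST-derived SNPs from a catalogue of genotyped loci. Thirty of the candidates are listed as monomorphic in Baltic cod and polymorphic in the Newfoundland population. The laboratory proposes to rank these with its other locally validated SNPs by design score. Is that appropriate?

It is. Contig history matters when an unconfirmed SNP is drawn from a contig whose earlier site showed no variation in the discovery or nearby populations. Such cod GoldenGate assays yield markers roughly one time in three, against one in two from failed or untried contigs.

These thirty sites are known to vary off Newfoundland, where the panel will be used. Their lack of variation in the distant Baltic counts against neither the SNPs nor their contigs. The laboratory should keep all thirty in contention and select by design score.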